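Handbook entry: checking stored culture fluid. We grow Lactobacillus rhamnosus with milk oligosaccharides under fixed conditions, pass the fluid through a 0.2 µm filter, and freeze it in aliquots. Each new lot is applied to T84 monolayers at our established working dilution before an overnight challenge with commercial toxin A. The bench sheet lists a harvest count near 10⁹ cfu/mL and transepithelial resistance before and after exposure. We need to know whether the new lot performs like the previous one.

These readings arise from substances the bacteria left in the fluid. Live inocula can lose overnight synergy above 10⁷ cfu/mL and need titrating around 10⁵, but filtration has removed the bacteria here, so test as usual.

1. Run both lots at the working dilution, so that exposure matches.
2. Include toxin-only and untreated wells to confirm that the challenge worked.
3. Divide final resistance by baseline to allow for differences between inserts.
4. Accept the lot if replicates agree with the previous lot within the lab's tolerance, since this shows comparable activity.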